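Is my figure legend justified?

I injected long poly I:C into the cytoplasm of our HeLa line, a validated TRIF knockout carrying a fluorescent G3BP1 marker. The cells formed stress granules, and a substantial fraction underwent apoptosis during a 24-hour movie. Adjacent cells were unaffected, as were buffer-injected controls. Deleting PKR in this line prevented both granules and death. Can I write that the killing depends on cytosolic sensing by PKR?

**Best answer:** Yes, that is the right reading for this line.

The time to hesitate is when injected cells can also signal from their endosomes. In ordinary HeLa cells, PKR shuts down protein synthesis, cFLIP runs low, and TLR3-type signalling is then free to drive death through caspase 8. Crediting everything to the cytosol would miss part of the mechanism there, however quiet the adjacent cells looked.

Your cells lack TRIF, the adaptor that TLR3 needs in order to signal. That contribution is therefore absent wherever the RNA ends up, and you have no reason to add acidification inhibitors or combined stimulation experiments. Incomplete killing is also unsurprising, since PKR acting alone should kill roughly half.

Go ahead with the usual analysis. Divide apoptotic cells by successfully injected cells at each time point, plot both genotypes beside their buffer controls, and show the variation between independent experiments. As with any knockout, restoring PKR will guard against a clonal artefact. State the full genotype in the legend and describe the apoptosis as PKR-dependent.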